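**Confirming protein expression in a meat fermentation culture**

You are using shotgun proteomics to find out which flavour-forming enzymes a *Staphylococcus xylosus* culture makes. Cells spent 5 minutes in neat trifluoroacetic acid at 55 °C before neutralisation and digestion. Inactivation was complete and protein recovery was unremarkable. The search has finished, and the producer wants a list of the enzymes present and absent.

A report written now could call enzymes absent when the preparation merely missed them. In the related *S. aureus*, this extraction can forfeit roughly two in three peptide identifications despite full inactivation and normal recovery. Whether *S. xylosus* shares that weakness needs checking.

Share one harvest between acid treatment and bead-beating, with three replicates of each. Run equal quantities of peptide identically, and count identifications with match-between-runs switched off. If beating reveals clearly more, repeat the survey that way. Describe any enzymes still missing as undetected.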